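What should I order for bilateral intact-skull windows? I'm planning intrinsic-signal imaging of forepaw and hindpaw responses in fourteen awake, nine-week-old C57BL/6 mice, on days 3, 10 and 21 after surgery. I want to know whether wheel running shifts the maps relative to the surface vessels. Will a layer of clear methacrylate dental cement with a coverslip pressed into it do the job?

Order Norland Optical Adhesive 61. Pressing glass into one wet layer of that cement, or of cyanoacrylate, leaves blind patches that never clear, and a partly hidden map can look displaced. With NOA61 you get fewer patches and more vessel landmarks.

Clean and dry the skull, skipping any etchant. Add a small central drop, remove bubbles, and lower a 10 mm coverslip (0.13–0.16 mm). Top up from the sides. Above all, check again under magnification, because it bubbles readily and you can't fix that after curing. Protect the eyes and give it two to five minutes at 310–330 nm. Stop when it's solid, as it can heat up.

Whether setting on demand is the real advantage remains open. Thin coats of cement might work too.

Experience varies from lab to lab, so build roughly three windows each way on fresh surplus cadavers. Have someone score the obscured fraction blind after an hour, and believe only a difference exceeding the scatter within methods. Barring a clear win for cement, use NOA61 and check your first live windows weekly.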